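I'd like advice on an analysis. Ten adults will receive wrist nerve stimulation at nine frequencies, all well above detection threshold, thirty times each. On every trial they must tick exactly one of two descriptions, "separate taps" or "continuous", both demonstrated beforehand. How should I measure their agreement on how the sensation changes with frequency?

Unfelt trials often complicate such work, but your stimuli are well above threshold.

Comparing people through their verbal labels can hide agreement when the same change can be reported through different words. With a long checklist, one person's shift appears under "buzzing" and another's under "tingling", so the columns fail to correlate.

That requires spare words, and your participants have none. Their two proportions sum to one, so every reported change appears in a single column, whose direction your demonstration fixes.

Compare the answers directly. Calculate each person's proportion of "continuous" responses at each frequency, correlate these curves between people, and report the mean, along with the frequency at which each curve crosses one half.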